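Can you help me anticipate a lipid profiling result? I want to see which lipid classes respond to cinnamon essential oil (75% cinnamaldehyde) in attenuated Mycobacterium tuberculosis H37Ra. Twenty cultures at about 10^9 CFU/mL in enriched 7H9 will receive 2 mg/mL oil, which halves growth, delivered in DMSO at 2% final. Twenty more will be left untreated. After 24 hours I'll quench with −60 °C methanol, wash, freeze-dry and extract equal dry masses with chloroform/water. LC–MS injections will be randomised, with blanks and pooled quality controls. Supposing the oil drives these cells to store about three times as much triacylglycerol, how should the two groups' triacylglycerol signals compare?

I first wonder whether a quench and extraction suited to easily opened cells will work on a waxy mycobacterium. The method relies on lipid staying with the cells during washing and then reaching the solvent. Triacylglycerol is barely soluble in cold methanol or water, so it should stay with the pellet even if small metabolites leak, and it dissolves very well in chloroform. The envelope may make recovery incomplete, but that only distorts the ratio if the groups extract differently. Oil damage might help a little, yet both groups undergo methanol exposure, freeze-drying and chloroform, which should outweigh that difference. Re-extracting a few residues with chloroform/methanol would check it.

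Next I consider the DMSO, which only the treated cultures receive. At 2% it could cause mild stress and shift some lipids, so strictly the comparison measures oil plus solvent. To erase a threefold rise, though, it would have to cut triacylglycerol by about two thirds, and to mimic one it would have to triple it. Either seems unlikely in 24 hours at a concentration these cells generally tolerate, next to an oil dose that halves growth. I would add a few 2% DMSO cultures, mainly to attribute smaller changes in other classes.

Finally, using equal dry masses assumes that the stored material adds little weight. If triacylglycerol were, for illustration, 5% of untreated dry mass, tripling it would give 15 parts in 110, or about a 2.7-fold rise per milligram. That is only mild compression, and weighing already compensates for the reduced growth.

I would expect clearly higher triacylglycerol signals in the oil-treated group, roughly threefold or slightly less when summed across the class, provided the peaks are within the instrument's linear range. Individual triacylglycerol species may rise by different amounts.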